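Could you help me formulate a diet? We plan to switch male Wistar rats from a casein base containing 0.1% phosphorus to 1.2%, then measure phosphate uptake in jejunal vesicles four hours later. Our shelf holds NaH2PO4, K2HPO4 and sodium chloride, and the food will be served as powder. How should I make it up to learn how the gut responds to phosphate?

Whatever you choose, you'll be adding a lot of material to one group only. Bulk additions have effects of their own, which get credited to the ingredient of interest. Acid and base fed into a shallow well to switch a surfactant on and off, for instance, create vortices that look surfactant-driven. Yet the liquid swirls without that surfactant, possibly through buoyancy.

Your unwanted extra would be acid. NaH2PO4 alone would bring roughly 280 mmol per kilogram, which a sodium chloride control doesn't reproduce. Intestinal uptake can rise paradoxically on such food, a rise not reproduced with pH-matched diets, so you could mistake a response to the formulation for adaptation to phosphate. Acidity is an unproven cause and laboratories disagree, so check it in your rats.

Start with 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram, aiming for pH 7.2. Measure both finished diets in identical water slurries and adjust until they agree. Balance sodium and potassium, for which you'll need to buy potassium chloride, and check urine pH and blood bicarbonate. If uptake rises, run the base, the blend and an acidic version side by side, and credit phosphate only if both high-phosphate diets raise it.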